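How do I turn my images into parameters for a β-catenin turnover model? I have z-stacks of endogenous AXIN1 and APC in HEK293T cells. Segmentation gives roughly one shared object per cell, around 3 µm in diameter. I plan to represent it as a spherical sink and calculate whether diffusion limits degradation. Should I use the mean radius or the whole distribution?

Use neither until you know what the object is. HEK293T cells carry adenoviral E1B-55k, which can collect AXIN1, APC, DVL2 and tankyrase into a single 1–4 µm perinuclear aggregate without any overexpression. Nobody knows whether it degrades β-catenin, so your sink could have the wrong size, number and location.

Reports vary between labs, and location alone settles nothing, so check your cultures. Add an E1B-55k stain, threshold it against cells lacking the protein, segment in 3D and fill the hollow shell. Tabulate AXIN1/APC objects touching that mask separately, then detect faint foci outside it. Compare two independent E1B-55k siRNAs with a control, verifying depletion by blot at about 72 hours. Measure aggregates, other foci and diffuse signal in at least 100 cells for each condition.

Take the model's geometry from an unrelated, WNT-competent line without E1B-55k, because excluding aggregates does not undo sequestration. Also try a spatially distributed degradation term. Working complexes may be below your resolution, and spreading them through the cytoplasm could change your answer about diffusion.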